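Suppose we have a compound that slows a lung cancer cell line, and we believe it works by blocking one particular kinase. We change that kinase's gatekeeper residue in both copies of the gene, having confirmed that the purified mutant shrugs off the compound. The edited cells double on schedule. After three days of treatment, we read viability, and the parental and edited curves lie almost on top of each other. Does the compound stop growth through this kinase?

A resistant gatekeeper mutant can lose half its activity while cells grow normally, apparently by leaning on another kinase. If our compound hits that backup too, resistance can vanish or reverse, so we cannot answer yet. First compare drug-free substrate phosphorylation by equal amounts of mutant and normal enzyme. Then plate both lines with a selective backup inhibitor and with a second target inhibitor that the mutant resists and that spares the backup. Mutant hypersensitivity to the former alone suggests compensation. Evidence for this mechanism is thin, so check whether restoring full activity removes the hypersensitivity.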